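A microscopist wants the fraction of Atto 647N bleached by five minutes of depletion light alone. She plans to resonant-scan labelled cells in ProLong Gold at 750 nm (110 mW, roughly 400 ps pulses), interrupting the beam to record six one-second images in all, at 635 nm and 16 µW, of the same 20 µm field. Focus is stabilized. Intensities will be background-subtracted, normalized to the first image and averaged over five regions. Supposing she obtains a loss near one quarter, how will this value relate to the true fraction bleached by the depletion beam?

The main thing to check is whether your 635 nm readout contributes appreciable bleaching, since any loss it causes would be credited to the depletion beam. Six seconds at 16 µW delivers about 0.1 mJ, or 24 J/cm² over a 20 µm square. With an absorption cross-section near 5 × 10⁻¹⁶ cm², that is roughly 40,000 excitations per molecule. Taking a rough bleaching yield of 10⁻⁷ to 10⁻⁶ for this very stable dye in antifade gives a loss of about 0.4 to 4%. To explain even half of your result, each image would have to remove nearly 3%, which is unlikely at this power.

You might also wonder whether the two beams cooperate, because 750 nm light can destroy molecules that are already excited. However, you interrupt it for imaging, and the singlet and triplet populations should decay before it returns, so that route should add very little.

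A loss near one quarter should therefore be a good estimate of the true fraction bleached by the depletion light alone, probably high by no more than a percentage point or two. Six identical images of a fresh field with the 750 nm beam blocked would quantify that small correction.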